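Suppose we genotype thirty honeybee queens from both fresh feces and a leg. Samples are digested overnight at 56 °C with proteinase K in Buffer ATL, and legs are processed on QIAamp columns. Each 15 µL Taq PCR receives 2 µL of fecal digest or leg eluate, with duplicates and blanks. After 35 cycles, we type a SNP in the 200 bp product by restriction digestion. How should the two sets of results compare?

Let's start with what ordinary Taq PCR was built for: purified DNA in a mild buffer. It assumes that enough template is present and that whatever broke open the cells has been removed. Our legs meet both conditions, because they contain plenty of tissue and pass through a column. Our fecal samples go straight from digestion into PCR.

We might first worry that feces hold too little bee DNA, or too many gut-derived inhibitors. But queens shed gut cells and eat mostly glandular food, and a 200 bp target needs only tens of copies, even in fairly degraded DNA. Scarcity could cost us a few samples or an occasional allele, but probably not most queens.

The bigger problem is what we added ourselves. Buffer ATL contains SDS at roughly percent levels. Putting 2 µL into 15 µL dilutes it only 7.5-fold, leaving roughly 0.1% or more, whereas Taq is inhibited at around 0.01%. We are about tenfold over the limit, and the buffer's EDTA also takes up magnesium. We haven't inactivated the proteinase K either, so any that survives the night can attack Taq before the first denaturation. Blanks will look clean whether or not the reaction is inhibited.

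So we should expect good genotypes from the legs and no product from nearly all the fecal digests, in both duplicates, leaving nothing to cut or compare. That would tell us nothing about feces as a DNA source. We should put the fecal digests through the same columns, then spike an aliquot of each eluate with leg DNA to check for remaining inhibition. After cleanup, we would expect most fecal genotypes to match the legs, with occasional failures or heterozygotes read as homozygotes.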